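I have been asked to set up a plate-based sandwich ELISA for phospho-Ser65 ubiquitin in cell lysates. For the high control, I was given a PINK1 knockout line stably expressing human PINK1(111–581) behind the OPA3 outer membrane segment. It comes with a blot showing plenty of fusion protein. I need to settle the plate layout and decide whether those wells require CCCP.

My high control has to make phospho-ubiquitin, and that blot only shows protein. How does this kinase reach mitochondria? The anchor inserts it directly, probably bypassing the TOM complex engagement needed for activation. These wells could therefore read at background with or without CCCP, even though such fusions reportedly recruit Parkin.

I'll use depolarized wild type as the high control and D384A as the low one. I also want the same fragment behind an HSP60 presequence, which delivers it through TOM. It must keep everything from Ile111, because residues 111–135 form a predicted helix that packs against the C-terminal extension.

With expression matched, each line gets vehicle or 10 µM CCCP for three hours. Companion blots will cover OPA1 cleavage, mitochondrial PINK1 and phospho-Ser228. I'll normalize to mitochondrial content, then to depolarized wild type. If the HSP60 fusion responds and the anchored one doesn't, targeting is responsible.

The evidence comes from blots of one anchor in one cell background, and other labs' results are mixed. I'll run a pilot strip first. Any anchored signal gets an expression titration, with Parkin recruitment scored alongside.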